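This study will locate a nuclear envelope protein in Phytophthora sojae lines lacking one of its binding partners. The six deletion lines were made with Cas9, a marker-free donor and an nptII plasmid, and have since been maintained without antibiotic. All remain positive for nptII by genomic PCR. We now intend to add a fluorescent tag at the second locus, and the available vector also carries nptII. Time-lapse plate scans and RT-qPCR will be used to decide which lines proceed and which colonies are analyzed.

**Eligibility.** Recipients will be judged on expression and growth. A fully silent resident nptII still allows selection for a fresh copy, whereas partial silencing yields many false positives. Genomic PCR cannot distinguish these states.

Lines must meet three criteria:

1. Scans show no expansion on 50 μg/ml G418, with wild-type and resistant controls alongside. Slow expansion counts as failure.
2. RT-qPCR detects actin but no nptII transcript, while detecting both in the resistant control. A large reduction is insufficient. Reactions without reverse transcriptase will check for DNA carryover.
3. Protoplasts given no plasmid regenerate well without drug and form no colonies on G418.

Failing lines will be passaged and retested. Persistent background will prompt a switch to oxathiapiprolin.

**Outcomes.** Because support for marker reuse is limited, every transformation will include a no-plasmid control at the same G418 concentration. Only runs with clean controls will count. Colonies will undergo single-zoospore purification, genotyping and comparison of the tagged transcript with wild type at the appropriate stage before imaging.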